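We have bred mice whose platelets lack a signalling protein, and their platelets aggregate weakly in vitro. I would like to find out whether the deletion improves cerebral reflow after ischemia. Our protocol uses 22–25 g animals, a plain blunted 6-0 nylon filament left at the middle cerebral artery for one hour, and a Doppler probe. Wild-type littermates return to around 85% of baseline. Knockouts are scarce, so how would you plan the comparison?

What stands out is that your wild types already regain 85% of their flow. Plain nylon leaves little obstruction behind, so even a strongly antithrombotic deletion has only about 15 points to recover. Before spending knockouts, create a thrombotic challenge by coating the filament with collagen.

Finish blunting, marking and disinfection, then dip the tip repeatedly into fibrillar aggregometry collagen at 1 mg/ml and let it dry in air. Gelatin is not a dependable substitute. Aim for about 5 µg per filament, measured by weighing a dry batch before and after coating and dividing the gain by the count. Keep the tips dry and leave out heparin.

This approach has had little validation, so try it in wild types alongside plain filaments of the same diameter. Confirm flow below 20%, withdraw after an hour and record for another hour. You want recovery to stall well short of baseline, plausibly at 30–40%. Use that variance to set numbers, then compare genotypes, keeping poorly reperfused animals in the analysis.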